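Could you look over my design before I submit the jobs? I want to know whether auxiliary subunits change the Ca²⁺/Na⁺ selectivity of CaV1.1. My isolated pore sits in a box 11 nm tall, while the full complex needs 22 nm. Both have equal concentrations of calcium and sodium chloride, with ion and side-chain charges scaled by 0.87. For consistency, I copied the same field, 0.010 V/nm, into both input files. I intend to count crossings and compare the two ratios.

Change the field in the taller box first. Effective voltage is V = fELz, the scaling factor times the field times the box height. Your isolated pore would experience about 96 mV and your complex about 191 mV. Across that range, a simulated calcium channel can go from favoring Ca²⁺ by tens to one to barely discriminating. You could end up blaming the subunits for an effect of voltage.

Use 0.005 V/nm for the complex, which puts both near 96 mV, and confirm this with the equilibrated box heights. Matching them at the higher voltage would not help, because both might lose selectivity and hide a real difference.

Plan replicates totaling tens of microseconds per construct. Sodium crossings will be scarce, and a count of only a few leaves the ratio uncertain about threefold either way, so put intervals on both ratios before claiming a difference.

Finally, run each construct in NaCl alone at the same voltage. Much greater Na⁺ conductance there, together with Ca²⁺ occupying the filter in the mixture, confirms that the block is working.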